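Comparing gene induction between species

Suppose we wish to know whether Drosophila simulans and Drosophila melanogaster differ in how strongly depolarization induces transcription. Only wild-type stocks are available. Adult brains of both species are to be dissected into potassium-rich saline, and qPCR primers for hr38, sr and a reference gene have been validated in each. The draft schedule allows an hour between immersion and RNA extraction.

Each fold change in this assay reflects the mRNA that accumulates between stimulation and lysis. In melanogaster, an hour is enough after optogenetic or thermogenetic firing, but the response to KCl builds more slowly, for unknown reasons. After an hour, expect hr38 to be up only two- to threefold and sr less, while most responding genes are stress genes. Since the cycle shift is log2(fold change), even hr38 moves little more than one cycle. A species difference within so small a response is easily lost in replicate scatter.

Schedule lysis for 90 minutes instead. Keep the brains throughout in saline with 85–90 mM KCl, removing an equal amount of NaCl to preserve osmolarity. For each species, collect both freshly dissected brains and brains held equally long in normal saline.

This timing rests on sparse evidence from melanogaster and cannot be assumed for simulans. Sample both at 60, 90 and 120 minutes, adding a heat-shock gene to the assay. Adopt the earliest time at which activity markers clearly exceed controls and stress no longer dominates in either species.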